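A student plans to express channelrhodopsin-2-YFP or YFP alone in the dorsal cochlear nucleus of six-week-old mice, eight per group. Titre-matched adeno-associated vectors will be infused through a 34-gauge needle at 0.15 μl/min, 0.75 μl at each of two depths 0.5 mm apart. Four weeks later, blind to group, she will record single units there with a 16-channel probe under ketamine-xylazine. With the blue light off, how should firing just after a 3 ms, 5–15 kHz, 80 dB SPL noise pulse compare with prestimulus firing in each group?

I start with what the sound does in an ordinary mouse. A 5–15 kHz pulse at 80 dB SPL is well above threshold, and even 3 ms is enough to produce a synchronised auditory nerve volley. Dorsal cochlear nucleus units respond under ketamine-xylazine, and ten-week-old mice should hear this band well, even in common strains that later lose high-frequency hearing.

My main concern is the injection. A total of 1.5 μl is large for such a small nucleus, so I would expect spread beyond it and perhaps some local injury. To abolish the response, though, the damage would have to destroy much of the nucleus or its input, or raise thresholds by roughly 40 dB or more. A fine needle, slow infusion and four weeks of recovery make that unlikely, and the cochlea is not being entered. A scar might reduce the yield of units near the track, but surviving units should still be driven. Both groups also receive the same mechanical insult.

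I also wonder whether channelrhodopsin could alter firing without illumination. Very heavy expression can affect cell health, but the channel passes negligible current in darkness, and ordinary room light reaching the tissue is far too weak to drive it appreciably. I see no reason for it to erase a strong synaptic response.

I therefore expect firing to rise clearly above the prestimulus rate in both groups, with similar responses in channelrhodopsin-2-YFP and YFP-only mice. The rise should begin within a few milliseconds of the sound reaching the ear and last roughly several to a few tens of milliseconds, so short analysis bins will show it best. Some units will be inhibited or unresponsive, depending on their type and tuning, but the population should show a brief, time-locked increase.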